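A chemical biologist who rebuilds a plant hormone receptor to recognize a new compound naturally assumes that it now ignores the hormone. But at high doses it still responds weakly, probably because the pocket keeps some of its old affinity. Two supposedly independent switches then interfere.

Likewise, you might expect a plasmid designed for T7 polymerase to be silent in E. coli without that enzyme. A high-copy one can make more of a scarce protein than the chromosome does, possibly because the host polymerase reads it. In each case, an activity that the design should have abolished is still big enough to matter.

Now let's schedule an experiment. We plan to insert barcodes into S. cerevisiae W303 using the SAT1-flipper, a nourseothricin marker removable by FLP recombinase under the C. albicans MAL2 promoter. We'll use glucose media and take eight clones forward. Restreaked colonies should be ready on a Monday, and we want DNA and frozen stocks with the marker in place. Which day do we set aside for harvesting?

If you said Tuesday, after an overnight in selective broth, you trusted another off switch. Like the receptor and the plasmid, this promoter keeps some activity, even in glucose. And these strains grow poorly in nourseothricin broth, probably because cells keep cutting out their own resistance. Tuesday could bring thin cultures and unfounded doubts about correct clones. Leave out the drug, and you risk freezing a mixture.

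No analogy would tell you the next fact: the same strains do grow on selective agar. So on Monday, spread each colony over about 2 × 2 cm of YPD agar with 10 or 75 µg/mL nourseothricin, at a dose that stops the parent. Give the patches one to two days at 28–30 °C. Reserve Wednesday for scraping them, into water for DNA and into 15% glycerol for the freezer.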